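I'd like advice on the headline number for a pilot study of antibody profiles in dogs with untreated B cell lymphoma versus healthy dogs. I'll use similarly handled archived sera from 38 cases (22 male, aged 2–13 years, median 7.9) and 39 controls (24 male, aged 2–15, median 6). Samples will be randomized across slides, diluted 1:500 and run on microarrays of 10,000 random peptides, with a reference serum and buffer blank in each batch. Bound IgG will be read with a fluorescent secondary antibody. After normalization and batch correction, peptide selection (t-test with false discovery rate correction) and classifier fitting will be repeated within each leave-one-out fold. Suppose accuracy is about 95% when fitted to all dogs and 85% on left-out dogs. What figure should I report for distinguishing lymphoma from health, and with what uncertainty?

Report about 85% leave-one-out accuracy, with an approximate 95% confidence interval of 75–92%. Give sensitivity and specificity alongside it, each uncertain by roughly 11–12 percentage points either way.

The 95% figure is optimistic because the same dogs built and tested the model. Your 85% is a fair estimate because peptide selection and fitting are repeated without the left-out dog, and a ten-point drop is unsurprising. The interval is a binomial one for about 65 correct out of 77, and may be somewhat narrow because the folds share training data. The groups are similar in sex and overlap widely in age, so the two-year median age gap is unlikely to explain that accuracy.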